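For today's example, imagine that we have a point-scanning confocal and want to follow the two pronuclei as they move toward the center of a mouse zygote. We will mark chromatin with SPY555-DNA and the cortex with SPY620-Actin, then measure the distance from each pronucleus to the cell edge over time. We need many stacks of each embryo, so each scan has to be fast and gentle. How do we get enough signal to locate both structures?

Your instinct will be to drop the embryos into dye as they are and turn up the laser if they look dim. But more light is hard on an embryo, and there is something to try before the dye goes in. Mouse zygotes have been described as labeling much more strongly with these two dyes together once acid Tyrode's has removed the zona pellucida. The dyes are small, yet keeping that coat could still cost you signal.

So take siblings and make two groups, about ten in each. Pass one group briefly through acid Tyrode's and get it quickly into a KSOM rinse. Leave the other alone. Each group now goes into 500 µl of KSOM with the DNA dye diluted 1:1,000 and the actin dye 1:2,000, and spends an hour and a half at 37°C in 5% CO2. People report more consistent labeling without oil at this point. Afterward, wash into KSOM holding each dye at 1:1,500, and add mineral oil for imaging.

Which group do you use to set laser power and detector gain? You use the brighter one. Tune on dim embryos and the bright ones may hit the detector's ceiling. Hold those settings fixed, image both groups at the same point in the cell cycle, subtract background, and look at the two channels separately. We need both, and we cannot promise that both improve.

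Then keep watching, because a bright embryo is only useful if it behaves normally. Record when mitosis happens and whether cleavage follows. Carry along some embryos with no dye, with and without the zona, so that you can tell trouble caused by stripping from trouble caused by staining or scanning.

If the stripped group is convincingly brighter and divides just as well, we track pronuclei in stripped zygotes, with the confocal tuned on them. If not, the zona stays.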